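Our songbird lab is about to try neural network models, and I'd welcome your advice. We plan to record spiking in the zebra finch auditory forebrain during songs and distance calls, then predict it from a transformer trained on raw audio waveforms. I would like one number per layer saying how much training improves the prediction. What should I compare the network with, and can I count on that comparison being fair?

Compare it with the same transformer at default initialization, with no trained weights, biases or normalization statistics loaded. Avoid relying on shuffled trained weights. That shortcut exaggerates training's benefit in a cochleagram-input ResNet50 predicting squirrel monkey activity, above all for vocalizations.

Build several seeds, preserve the fixed preprocessing, and give every network the same cross-validated, time-lagged ridge readout. Your number is the trained score minus the mean untrained score, calculated separately for songs and calls. Also fit a linear model to a detailed cochleagram or log-mel spectrogram. With waveform input, early untrained layers can trail this baseline without anything being broken, though a large gap warrants inspecting preprocessing, activations and regularization.

Is this sure to improve your estimate? No. It guarantees that nothing learned remains in the control, but the shuffling penalty is not established for birds, transformers or waveform input. Running both controls over a few seeds, for each layer and sound set, would show whether the choice matters here, though not why. Use the default-initialized control for your headline numbers.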